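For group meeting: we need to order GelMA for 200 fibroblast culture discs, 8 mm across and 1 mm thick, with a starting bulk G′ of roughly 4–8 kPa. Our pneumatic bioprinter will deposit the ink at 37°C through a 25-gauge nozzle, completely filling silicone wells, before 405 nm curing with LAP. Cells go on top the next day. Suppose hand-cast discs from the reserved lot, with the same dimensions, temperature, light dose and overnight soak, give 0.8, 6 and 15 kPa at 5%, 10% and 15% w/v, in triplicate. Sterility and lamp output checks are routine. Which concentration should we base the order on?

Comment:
Our numbers put 10% in the middle of the window, so what we have to settle is whether a printed disc will be the same material as a hand-cast one. Printed gels often differ because of gaps and weak joins between strands. We are completely filling wells with warm liquid, though, so the printer is acting as a dispenser. There will be no lattice, and any chain alignment from the 25-gauge nozzle should relax before curing.

GelMA is still gelatin, which makes its thermal history worth a thought. If it cools enough to form helices before exposure, crosslinking locks in that structure and can give a much stiffer gel. That would worry us with a chilled, partly gelled ink, but we are depositing at 37°C, and the cast discs had the same temperature, light dose and soak. Gelatin source and degree of methacrylation can also move the modulus severalfold between batches, but these measurements come from the lot we have reserved.

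We might also wonder about the silicone, since it holds and passes oxygen, which inhibits radical curing. That could leave a thin, softer skin at the walls. Our specification is bulk G′ in a disc a millimetre thick, however, and starting from 6 kPa we would have to lose a third of the stiffness to fall out of range. A thin boundary layer is unlikely to do that. The fibroblasts arrive the next day, so they cannot affect curing, and later remodelling has no bearing on a starting value.

Each disc holds about 50 microlitres, so 200 need roughly 10 mL, which is 1 g of GelMA at 10% w/v. The other two concentrations miss the window by wide margins, and we have no reason to interpolate. Let's base the order on 10% and buy 2 g of the reserved lot to cover filtration, priming and cartridge dead volume. We can be quite confident in that choice without another trial.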